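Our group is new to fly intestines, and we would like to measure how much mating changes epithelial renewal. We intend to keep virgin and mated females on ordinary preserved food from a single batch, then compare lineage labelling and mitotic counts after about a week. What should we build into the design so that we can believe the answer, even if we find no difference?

Gut renewal measurements reflect microbial stress as well as mating, and the two responses can be similar in size. Sharing a food batch does not equalise that stress. Virgin vials may turn slimy while those containing larvae stay clear, raising your baseline until a real mating effect disappears.

Start with a rehearsal using virgins at your chosen density, temperature and transfer schedule. Examine the food daily. If it remains free of sticky film and renewal is low, keep your recipe.

If film forms, increase Nipagin for both groups, for example from 1.5 to 3 g/L with solvent matched, and supply fresh food every 24 to 48 hours. No controlled dose comparison backs that amount, so make sure it prevents film without reducing survival or fecundity. If you also study the microbiota, frequent transfers alone may be preferable, though both measures alter it.

During the experiment, record surfaces, exclude slimy vials by a preset rule, and report those losses for each group. Use vials as replicates. A believable null requires clean food, few new enterocytes in virgins, and a confidence interval that rules out a meaningful difference.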